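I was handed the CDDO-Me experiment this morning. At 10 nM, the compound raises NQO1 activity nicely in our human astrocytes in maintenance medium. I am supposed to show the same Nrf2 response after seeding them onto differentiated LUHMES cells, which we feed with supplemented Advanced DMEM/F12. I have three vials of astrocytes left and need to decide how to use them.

That base worries me. It can push astrocytic Nrf2 so high that I should expect treated and vehicle wells to look alike, however many I run. Dropping cAMP or GDNF is a poor bet, since the rise happens without them, even without neurons.

So my first vial goes to astrocytes alone in maintenance medium, our LUHMES medium and Neurobasal/B-27, with CDDO-Me or vehicle for 30 hours. I want vehicle NQO1 near the maintenance level and induction intact. Neurobasal/B-27 is likeliest, but the evidence is thin, so I'll confirm differentiation and induction in co-culture before choosing replicate numbers.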